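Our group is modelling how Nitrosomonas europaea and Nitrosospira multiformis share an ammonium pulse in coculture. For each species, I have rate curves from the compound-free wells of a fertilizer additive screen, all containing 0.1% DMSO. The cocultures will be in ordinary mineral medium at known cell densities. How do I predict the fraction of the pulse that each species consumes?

Remeasure your inputs first. Without altering growth, 0.1% DMSO can reduce apparent Km and Vmax alike by roughly 10% to a third. N. multiformis seems the more sensitive species, so equal solvent could still understate its share. Reports conflict, so check both strains by splitting about four washed cultures of each and running saturating curves with and without DMSO. Compare each parameter within pairs. Then use the solvent-free values to integrate each species' consumption, cell density × per-cell Vmax × S/(Km + S), as ammonium S declines, and divide by the total consumed.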